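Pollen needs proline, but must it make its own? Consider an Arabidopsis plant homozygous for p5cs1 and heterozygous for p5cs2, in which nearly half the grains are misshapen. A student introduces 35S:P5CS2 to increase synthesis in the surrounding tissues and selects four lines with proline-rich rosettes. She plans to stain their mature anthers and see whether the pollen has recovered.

She should water with 100 mM NaCl twice weekly from the onset of flowering until scoring ends. Even strong 35S:P5CS lines can fall silent around flowering, so plain water favors a false negative, and rejecting silenced lines may eliminate all four. Mild salt can restore floral proline without evidently worsening pollen defects. Because the evidence is limited, she must confirm that salted transgenic inflorescences approach unstressed wild type in proline and clearly exceed salted untransformed mutants. Otherwise, failed rescue means nothing. If salted wild-type pollen becomes abnormal, she should lower the dose.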